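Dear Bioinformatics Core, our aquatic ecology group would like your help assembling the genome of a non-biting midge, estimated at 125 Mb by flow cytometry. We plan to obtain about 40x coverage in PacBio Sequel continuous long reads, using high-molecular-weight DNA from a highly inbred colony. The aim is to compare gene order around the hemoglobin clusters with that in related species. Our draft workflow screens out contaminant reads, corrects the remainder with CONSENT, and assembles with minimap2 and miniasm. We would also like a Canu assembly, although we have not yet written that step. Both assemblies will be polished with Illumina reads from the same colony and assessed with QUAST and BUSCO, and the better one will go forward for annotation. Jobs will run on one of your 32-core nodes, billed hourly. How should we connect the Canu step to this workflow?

Canu has its own correction and trimming stages, whereas miniasm has no correction or consensus step. CONSENT therefore has a clear job ahead of miniasm, and what I need to settle is whether Canu should branch off before or after it.

Branching afterward has some appeal on a node billed hourly. Correction is often a large part of Canu's running time, and I could skip it by declaring the CONSENT reads already corrected. However, Canu would then expect the low residual error that its own correction delivers. If the reads fell short, it could reject true overlaps or trim away useful sequence, and at 40x you have little coverage to spare. Passing the CONSENT output in as raw reads seems less attractive still, since you would pay for correction twice with no clear benefit.

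I also have your hemoglobin clusters in mind. In these midges they tend to contain many similar genes in tandem, and any corrector risks blurring the differences between copies by combining reads from several of them. Canu is not immune to this, but if both assemblers received the same corrected reads, they could inherit the same mistake and agree on a wrong arrangement. Illumina polishing would not repair a collapsed array, and I would not expect BUSCO or QUAST summaries to reveal one.

The other usual worries seem small. Heavy inbreeding should leave few divergent haplotypes to masquerade as duplications, and contaminants are removed before either possible branch point. Your coverage is adequate for Canu's normal settings. The whole dataset is only about five billion bases, so I would expect a full run to take from around a day to several days on one node, although repeat content makes that estimate rough.

I would split the workflow immediately after contaminant screening. Send one copy of the screened, uncorrected reads through CONSENT, minimap2 and miniasm as drafted. Give the other to Canu as raw PacBio reads with genomeSize=125m, and let it correct, trim and assemble them itself. The two assemblies can then go through the polishing and assessment you have planned. I am confident that this ordinary way of running Canu is the right one for your question.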